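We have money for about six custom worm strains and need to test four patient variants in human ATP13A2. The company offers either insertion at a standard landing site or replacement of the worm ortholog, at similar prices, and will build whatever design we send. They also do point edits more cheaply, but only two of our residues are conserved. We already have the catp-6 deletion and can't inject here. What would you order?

I would order five single-copy insertions at one landing site: reference human ATP13A2 and the four variants. Get the reference first, and commission the rest only once it rescues your catp-6 deletion. That leaves the sixth slot for a redesign or, if all goes well, a catalytically dead control.

The landing site lets you choose the promoter and avoids removing regulatory elements within catp-6. Send a codon-optimized cDNA with about three synthetic introns, the catp-6 promoter and a permissive 3' UTR such as tbb-2, since plain human cDNA often expresses poorly. Include the same small tag throughout to distinguish unstable protein from inactive protein.

Choose a site off chromosome IV, where catp-6 lies, such as the standard chromosome II site. You can then cross in the deletion without injecting, though it's worth asking whether the company will build directly in your strain and supply two independent isolates. Before paying, confirm that your assay separates the deletion from wild type well enough to detect partial rescue.

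If the reference fails and protein is scarce, spend the spare slot on a stronger promoter such as eft-3. If it is well expressed but inactive, put the remaining money into the two conserved point edits and test the other variants in mammalian cells through a collaborator. I would favor replacement only if native regulation were central to your question. A cDNA between the native promoter and 3' UTR can look null even when the protein can substitute, so that route could cost your spare slot for a rebuild with another UTR, such as unc-54.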